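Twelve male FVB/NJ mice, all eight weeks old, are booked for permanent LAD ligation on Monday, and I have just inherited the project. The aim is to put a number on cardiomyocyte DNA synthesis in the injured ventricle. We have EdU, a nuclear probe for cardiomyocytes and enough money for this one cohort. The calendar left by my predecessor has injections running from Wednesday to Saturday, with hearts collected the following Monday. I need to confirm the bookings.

That calendar labels days 2–5, which suits interstitial cells. Cardiomyocytes in this model peak much later, and EdU clears quickly, so I would see a tenth of their peak labeling or less.

I will rebook for 200 µg intraperitoneally each day on days 12–15 and collect on day 17. Even then, I expect only around 0.5% of border and 2% of infarct cardiomyocyte nuclei to label, so I must score thousands, keeping the zones separate. These dates rest on sparse evidence, and I will test neighboring windows when funds allow.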